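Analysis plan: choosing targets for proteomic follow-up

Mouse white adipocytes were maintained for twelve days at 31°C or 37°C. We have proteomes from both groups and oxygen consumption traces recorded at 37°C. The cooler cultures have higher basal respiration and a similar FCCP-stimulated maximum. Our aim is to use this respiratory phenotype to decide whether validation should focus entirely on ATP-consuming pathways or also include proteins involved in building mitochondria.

Mitochondrial candidates will stay on the list until both groups have been assayed side by side at 31°C as well as 37°C. In cool-adapted adipocytes, the basal increase appears at either temperature, but a higher maximum can vanish at 37°C. Our matching peaks therefore establish neither unchanged capacity nor an adaptive loss of reserve.

We will calculate maximal respiration as peak FCCP rate minus rotenone/antimycin-resistant rate, normalize to DNA, and compare groups within each assay temperature. A higher maximum in adapted cells at 31°C will justify validating both sets of proteins.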